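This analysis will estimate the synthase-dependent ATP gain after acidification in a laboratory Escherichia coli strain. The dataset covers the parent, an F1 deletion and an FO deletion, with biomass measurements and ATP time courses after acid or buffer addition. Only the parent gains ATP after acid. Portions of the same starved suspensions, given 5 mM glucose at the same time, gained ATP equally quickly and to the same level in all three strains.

The deletions will be used as backgrounds. Such subtraction misleads when a starved mutant has also lost substrate-level ATP production, because its trace could then be flat for reasons beyond the missing synthase. These suspensions responded to glucose just as the parent did, so that impairment is absent. The FO deletion also leaves no residual acid response to account for. No further controls are planned.

ATP will be expressed per unit biomass, with fold changes shown alongside. For each strain and batch, the response will be R(t) = [ATP(t) − ATP(0)]acid − [ATP(t) − ATP(0)]buffer.

The primary estimate will be R(parent) − R(F1 deletion) at each time point. The corresponding difference for the FO deletion will appear beside it. Means and confidence intervals will treat independently grown batches as the replicates.

If the mutant responses are indistinguishable from zero, essentially the whole corrected gain will be described as requiring intact synthase. The conclusion will be restricted to these starved, acidified cells and will make no claim about oxidative phosphorylation during growth.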